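Dear colleague,

A hasty reader of scalp recordings may decide that a brain isn't following a pulsing tone because nothing appears at its central frequency. Yet some healthy listeners respond detectably only at a weaker side frequency, possibly because neural sources cancel.

Microscopists likewise lose real inhibitory synapses by demanding the scaffold protein gephyrin. It is undetectable more often on cell bodies than on dendrites, so the cell body's share reads low. Both rules describe the typical case and shut out a particular minority.

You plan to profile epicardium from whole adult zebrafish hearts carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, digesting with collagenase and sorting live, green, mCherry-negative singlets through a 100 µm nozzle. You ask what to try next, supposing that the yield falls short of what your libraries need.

Your gate also makes one property compulsory. If a class of real cells fails it, adding hearts only enlarges a skewed sample. Lacking red is your gephyrin test, and ventricular cells may be your missing synapses.

In four-day larvae with these reporters, some ventricular epicardial cells are weakly red, for unknown reasons. Excluding them depletes the ventricle's contribution and probably inflates the outflow tract's. In adults this is only a suspicion, so first image stage-matched hearts confocally, using single optical sections to tell dim epicardial signal from neighbouring muscle. Count double-positive cells by region. If they are epicardial, collect them too, and check that the sample is depleted of sarcomeric transcripts relative to sorted cardiomyocytes.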